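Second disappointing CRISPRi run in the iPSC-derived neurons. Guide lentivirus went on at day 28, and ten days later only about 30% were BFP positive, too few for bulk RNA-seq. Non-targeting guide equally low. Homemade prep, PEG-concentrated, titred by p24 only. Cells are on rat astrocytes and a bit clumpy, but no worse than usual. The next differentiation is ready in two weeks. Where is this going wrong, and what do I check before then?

My best bet is low functional titre, since p24 also counts noninfectious material. The equally low control argues against guide toxicity. This week, titre by BFP flow on HEK293T cells at 72 hours, alongside a proven stock. If yours is weak, remake or buy it and freeze single-use aliquots.

If it's good, astrocytes may be soaking up virus while clumps and extracellular matrix shield neurons. Try one, three and ten times your dose on spare cultures, scoring with a neuronal marker, since counting astrocytes can distort that 30%. Stain for BFP too, as dim expression can hide transduced cells. In a few extra wells, add fresh hyaluronidase (10 to 30 U/ml) with the virus for 48 hours to loosen the matrix. Check survival too, as it's unproven in iPSC-derived neurons.

For the next run, transduce before adding astrocytes if earlier knockdown is acceptable. Otherwise, use the best tolerated dose, with BFP sorting and low-input RNA-seq as your fallback.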